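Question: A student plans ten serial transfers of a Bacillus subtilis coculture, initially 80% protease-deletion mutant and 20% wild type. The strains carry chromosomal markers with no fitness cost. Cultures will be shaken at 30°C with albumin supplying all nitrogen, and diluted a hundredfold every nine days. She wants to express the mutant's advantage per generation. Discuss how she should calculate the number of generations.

Model answer: A marker burden would normally be the first concern in a competition, but these markers are neutral. The less obvious feature is that the food supply depends on one of the competitors. Where only some cells pay for a shared digestive enzyme, the population's composition can determine how much it grows at all. The likely reason is that the others take nutrients that would have built more enzyme makers.

The usual calculation gives log₂(100), or about 6.6 generations per transfer, and assumes complete regrowth. Here a fifth of the cells must release nitrogen for everyone. If regrowth fails, she will count generations that never occurred, understate any advantage per generation, and dilute the culture away. Strain proportions alone would give no warning, since mutants can gain share while yield plunges.

In Bacillus on protein, yield can fall steeply as non-producers become commoner, and at 80% neither strain may grow measurably. The evidence is narrow, and laboratories studying other species sometimes find that mixtures equal or exceed pure producers, so she must establish which applies.

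She should first grow cultures with 0%, 10%, 20%, 50% and 80% mutant at two or three albumin concentrations, following each until its density stops rising. Matching cultures on glutamate should all grow, which would tie any failure to the need for digestion. She can then choose a starting ratio and interval that permit regrowth. Because the ratio may drift, she should calculate generations afresh at every transfer, as log₂ of the measured final count divided by the initial count.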